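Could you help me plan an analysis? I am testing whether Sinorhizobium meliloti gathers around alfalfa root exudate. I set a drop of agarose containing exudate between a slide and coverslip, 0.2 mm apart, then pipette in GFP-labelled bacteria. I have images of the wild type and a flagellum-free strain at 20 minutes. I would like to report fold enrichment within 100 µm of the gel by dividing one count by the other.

Change the denominator to wild-type swimmers around a buffer-only plug. Your flagellum-free cells may be almost absent beside the gel, reaching a plateau only farther out. Dividing by their count could make even indifferent swimmers look strongly attracted.

The probable reason is that pipetting leaves a stagnant, cell-free layer against the agarose. Swimmers cross it in seconds, whereas cells relying on Brownian motion can need hours.

Prepare about four independent plugs per condition and image opposite sides at 20 minutes. Trace the gel boundary itself, count cells in parallel bands no wider than 10 µm, and divide each profile by its distant plateau. Enrichment is then the normalized exudate profile divided by the normalized buffer profile. If you have a swimming mutant that cannot sense the exudate, run it against exudate too, to control for metabolism.

The empty band was reported for Escherichia coli in one chamber design, and its cause is untested. Check yours by loading flagellum-free cells around plain buffer agarose. A loading gap should appear immediately, exclude cell-sized inert beads, and admit swimmers.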